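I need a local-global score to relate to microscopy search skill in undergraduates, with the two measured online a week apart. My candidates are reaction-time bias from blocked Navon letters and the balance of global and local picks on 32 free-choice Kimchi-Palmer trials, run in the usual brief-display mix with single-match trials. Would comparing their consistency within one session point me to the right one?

Most people would compare odd-even correlations, and for your pair that gives the right answer. The shortcut can mislead when Navon is compared with single-match reaction-time bias, which repeats well over a week despite a low split-half. Your matching candidate, however, is free-choice preference. In young adults it does well both within and between sessions, whereas Navon reaction-time bias retests at only about 0.4, so there is no reversal to guard against. Code global picks as +1 and local picks as -1, and use their mean.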